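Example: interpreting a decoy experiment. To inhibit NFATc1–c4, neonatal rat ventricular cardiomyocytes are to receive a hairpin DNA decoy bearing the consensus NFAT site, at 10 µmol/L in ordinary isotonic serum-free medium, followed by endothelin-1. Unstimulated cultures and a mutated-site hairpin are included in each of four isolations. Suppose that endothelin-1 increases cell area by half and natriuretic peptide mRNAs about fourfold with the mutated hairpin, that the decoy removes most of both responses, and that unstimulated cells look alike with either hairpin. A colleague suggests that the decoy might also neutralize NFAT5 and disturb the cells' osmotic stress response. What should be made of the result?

Let's start with how much decoy a cell sees. At 10 µmol/L, a cell volume of roughly 2 pL would hold about ten million hairpins if it equilibrated with the medium. Uptake and endosomal escape are inefficient, but even 1% availability gives us around a hundred thousand copies, against perhaps thousands to tens of thousands of NFAT molecules. These are rough figures, but they make sequestration plausible, and the hairpin and serum-free medium both help the DNA last.

Now we can take the colleague's point. NFAT5 recognizes a related sequence containing the same GGAAA core, so some binding is possible, depending on the flanking bases. With decoy in excess, we cannot count on NFATc proteins to occupy it all, and the mutated hairpin would not control for this binding.

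What matters is how much work NFAT5 is doing here. Our medium is isotonic, at roughly 300 mOsm/kg, and the hairpin with its counterions adds well under 1 mOsm/kg. Strong osmotic activation usually takes tens to hundreds more. Growth by half over a day or two is also slow beside volume regulation, which acts in minutes. For lost osmotic protection to explain the result, it would have to remove most of both the growth and a fourfold transcript induction while leaving resting cells looking normal. That is unlikely, and their similar appearance also argues against general shrinkage or toxicity. A contribution from NFAT5 unrelated to tonicity is not strictly excluded, but endothelin-1 has a well-established route through calcium and calcineurin to NFATc that explains both readouts.

We should therefore read the result as good evidence that NFATc activity is needed for most of the endothelin-1 hypertrophic response in these cells. It does not identify which of the four isoforms matters, and the osmotic concern would become serious mainly under hypertonic conditions.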